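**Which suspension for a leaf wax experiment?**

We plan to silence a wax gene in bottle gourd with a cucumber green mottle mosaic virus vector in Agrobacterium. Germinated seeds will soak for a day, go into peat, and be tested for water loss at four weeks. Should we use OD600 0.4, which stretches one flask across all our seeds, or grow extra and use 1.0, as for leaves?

**Best answer**

Your second option applies the stronger treatment for a long time, on the assumption that more can't hurt. But useful output often crests at moderate strength, because whatever drives a process can also disrupt it. Implant makers meet this with water-attracting coatings: a very thin one can prevent scarring, while a thick one worsens it, probably by roughening the surface.

Your drive is bacterial density, and your output is silenced plants. In a day-long soak of bottle gourd, the extra flasks would leave you with fewer plants to measure, possibly because so many bacteria stress the seedlings or provoke defences.

Take 0.4. The evidence is limited, but expect roughly nine seedlings in ten to be silenced, against about a quarter at 1.0. Resuspend the bacteria in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, dilute, soak for one day and sow, without vacuum or surfactant. Confirm knockdown by RT-qPCR in the leaves you test.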